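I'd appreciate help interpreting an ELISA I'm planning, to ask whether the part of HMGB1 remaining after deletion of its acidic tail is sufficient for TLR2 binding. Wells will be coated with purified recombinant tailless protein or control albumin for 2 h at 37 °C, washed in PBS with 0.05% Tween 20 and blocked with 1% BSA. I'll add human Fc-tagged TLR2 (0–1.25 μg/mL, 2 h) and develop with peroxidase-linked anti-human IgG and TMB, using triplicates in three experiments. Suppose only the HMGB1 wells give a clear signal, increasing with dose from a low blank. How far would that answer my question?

That result would be good evidence that tailless HMGB1 is sufficient to bind TLR2 in vitro, so the acidic tail is not required under these conditions.

With purified components, a dose-dependent signal supports direct binding, and the albumin wells show that the receptor is not simply sticking to plastic or any protein. Could HMGB1 be catching the Fc tag instead? Your top dose is only roughly 5–10 nM, so that interaction would have to be quite tight to survive detergent washes. The low blank also shows that the detection antibody, itself an immunoglobulin, is not sticking appreciably to HMGB1. A preference specifically for human Fc remains possible, and a few wells with matched Fc alone would exclude it, but binding to TLR2, a recognized HMGB1 receptor, is much the likelier explanation.

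The conclusion covers binding by the immobilized protein. Whether the tail strengthens or weakens that binding needs a comparison with full-length HMGB1, and whether the fragment activates TLR2 needs a cell assay.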